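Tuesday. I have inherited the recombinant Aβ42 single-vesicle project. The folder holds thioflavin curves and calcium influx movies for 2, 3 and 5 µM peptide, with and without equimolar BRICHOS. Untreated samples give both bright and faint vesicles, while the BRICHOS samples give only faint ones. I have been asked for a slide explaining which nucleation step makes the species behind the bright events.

Total disappearance bothers me, because coating fibrils should leave primary production running. BRICHOS could be neutralising a primary product while only thinning out the secondary one. I'll plot bright and faint counts separately against fibril mass, then try 2% seeds and an unrelated secondary-nucleation inhibitor. If bright events precede fibrils, become scarce with seeds and survive the other inhibitor, I'll call them mainly primary. Adding BRICHOS to preformed aggregates will test neutralisation directly. For now, my slide will say that the activity was abolished and its source is unresolved.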